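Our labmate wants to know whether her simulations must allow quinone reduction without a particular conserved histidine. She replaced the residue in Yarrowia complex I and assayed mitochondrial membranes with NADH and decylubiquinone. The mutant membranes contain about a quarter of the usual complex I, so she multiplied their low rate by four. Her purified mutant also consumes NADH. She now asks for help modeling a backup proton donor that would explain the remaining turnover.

There may be no remaining turnover to model. Her membranes contain NDH2, an alternative dehydrogenase that also passes electrons from NADH to decylubiquinone. The purified sample is not independent confirmation, because variable amounts of NDH2 can come through nickel-affinity and size-exclusion steps. Multiplying by four then enlarges both the NDH2 signal and the assay background.

The decisive change is to substitute deamino-NADH, on which NDH2 is essentially inactive. She should first look for an extra SDS-PAGE band near 60 kDa in her purified samples, which mass spectrometry could confirm. She should then assay mutant and wild type at 0.5 µg/mL in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C. Each reaction needs 200 µM decylubiquinone and is started with 200 µM deamino-NADH, in the presence or absence of 1 µM piericidin A. Companion reactions with NADH will reveal NDH2 as piericidin-insensitive activity unique to that donor.

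The rate in µmol/min/mg is the absolute linear change in A340 minus A380 per minute, divided by (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL). If the mutant's deamino-NADH rate is unaffected by piericidin and equals that of inhibited wild type, it is background. If it stays well above that level despite piericidin, she should test for resistance by titration.

The membranes need the same donor and the same baseline comparison before any scaling. Content should be reported separately, using 100 µM deamino-NADH and 500 µM APAD⁺ with piericidin and alamethicin, read at A400 minus A450 (3.16 mM⁻¹ cm⁻¹).

A backup pathway is worth modeling only if activity exceeds background. Its absence would not prove that the histidine is catalytic, either. An assembled mutant can lack a functional N2 iron–sulfur cluster, so she would need spectroscopy or a structure.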